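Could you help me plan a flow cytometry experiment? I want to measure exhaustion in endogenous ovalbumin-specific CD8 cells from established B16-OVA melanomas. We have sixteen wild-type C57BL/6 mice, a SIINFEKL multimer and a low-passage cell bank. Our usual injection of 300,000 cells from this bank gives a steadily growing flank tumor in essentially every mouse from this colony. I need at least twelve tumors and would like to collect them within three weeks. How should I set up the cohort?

Most people would inject the usual number of cells and leave the immune system alone, and that is the right plan for you.

A strong model antigen sometimes provokes an early CD8 response that rejects grafts and shrinks the cohort. In that case, a single 200 µg intraperitoneal dose of depleting anti-CD8 at inoculation can rescue take, with plentiful CD8 cells bearing exhaustion markers by about three weeks. Your bank already grows reliably in these mice, so there is nothing to rescue. Depletion would only disturb the response you want to measure. Interrupting immunity at implantation can also prevent later cures by radiation plus anti-CTLA4. Although starting that therapy three weeks after anti-CD8 is untested, depleted therapy cohorts need undepleted treated controls and CD103 staining.

You can proceed as usual.

1. Thaw a vial from the same bank, keep to your normal passage range and confirm ovalbumin expression.
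2. Inject 300,000 viable cells subcutaneously into each of the sixteen mice. That requires 4.8 million cells, plus extra for syringe losses.
3. Measure the tumors three times a week, and record the fraction of mice in which they grow.
4. Harvest at a size chosen in advance, within your humane endpoints. Weigh each tumor, dissociate it and add counting beads to a known fraction.
5. Stain for viability, CD45, CD3, CD8 and multimer binding, together with PD-1, CD39, LAG-3, TIGIT, CD44, CD62L and Ki67. Include CD4 and Foxp3 to identify regulatory cells.
6. Stimulate a separate aliquot with SIINFEKL peptide in the presence of brefeldin A, and measure interferon gamma against an unstimulated control. Surface markers cannot establish loss of function by themselves.
7. Report total and multimer-positive CD8 cells per gram, marker expression and cytokine production, treating each mouse as one replicate.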